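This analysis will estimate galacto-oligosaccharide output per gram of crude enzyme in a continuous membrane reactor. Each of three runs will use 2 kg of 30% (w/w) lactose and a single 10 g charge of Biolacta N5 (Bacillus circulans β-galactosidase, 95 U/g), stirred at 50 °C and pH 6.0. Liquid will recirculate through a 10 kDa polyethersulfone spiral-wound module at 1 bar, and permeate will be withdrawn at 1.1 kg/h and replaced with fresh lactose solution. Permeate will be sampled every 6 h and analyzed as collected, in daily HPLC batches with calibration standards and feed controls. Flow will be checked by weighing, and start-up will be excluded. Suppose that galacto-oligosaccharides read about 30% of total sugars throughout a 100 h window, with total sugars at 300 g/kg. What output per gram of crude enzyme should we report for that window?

The calculation requires that the analyzed permeate represent what left the reactor. Since samples are not heat-inactivated, any enzyme crossing the membrane could keep making oligosaccharides while they await HPLC. However, the active forms of this β-galactosidase are roughly 90–200 kDa, far above the 10 kDa cutoff, so an intact module should pass very little.

The size of any effect can be estimated. Residence time is 2/1.1, or about 1.8 h. A sample holding 0.1% of the reactor's enzyme concentration for 24 h would gain the equivalent of only about 1.5 minutes of reaction, even at 50 °C. Matching the reactor's exposure would take roughly 8% passage. Over the window's 55 volume changes, that would wash out about 99% of the enzyme, which is incompatible with a steady 30% reading. Adsorption to polyethersulfone or thermal inactivation may consume some enzyme, but those losses are already reflected in the measured output.

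Cooling could also affect the sugars, because 30% lactose is supersaturated at room temperature and crystallization would inflate the oligosaccharide share of what remains dissolved. The permeate is already partly converted, though, and its total of 300 g/kg matches the feed, arguing against appreciable loss to crystals or microbes.

The straightforward balance therefore holds. In 100 h, 110 kg of permeate carries 33 kg of sugars, including 9.9 kg of galacto-oligosaccharides. Dividing by the 10 g charge gives about 0.99 kg of galacto-oligosaccharides per gram of crude enzyme, or 9.9 g per gram per hour, reported for that window rather than the enzyme's lifetime.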